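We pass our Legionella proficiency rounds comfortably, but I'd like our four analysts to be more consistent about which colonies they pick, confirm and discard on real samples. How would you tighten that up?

I'd have all four read the same real plates blind, then turn their disagreements into a one-page picking rule. Proficiency samples tend to be cleaner than real ones, so they rarely test this judgement.

Start with about 20 plates, including crowded ones, low counts, non-pneumophila species and negatives. Have everyone read them on the same day under the same stereomicroscope with oblique light, marking pick or discard on a numbered photograph. Subculture every disputed colony, plus some unanimous picks and discards, onto BCYE with and without cysteine. That usually shows who is right and whether everyone shares a blind spot.

A workable rule is to confirm at least three colonies when there is one suspect type, and at least one of each when there are several, counting each type separately. Fix the reading days, check fluorescence under long-wave UV, and pick whenever in doubt. Marking colonies already visible in the first two days helps, since these are rarely Legionella. Require a second reader before discarding crowded plates as negative. Occasional L. pneumophila isolates, at least from groundwater, grow slowly and sparsely without cysteine and also fail latex, so keep typical colonies with that pattern as presumptive until mip PCR or MALDI-TOF identifies them.

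Keep the photographs and outcomes as a bench atlas, then repeat with five plates monthly, aiming for roughly 90% agreement. If shared readings are hard to schedule, reread 10% of routine plates blind instead. Track missed Legionella above all, because an analyst whose picks always confirm may be choosing only the obvious ones.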